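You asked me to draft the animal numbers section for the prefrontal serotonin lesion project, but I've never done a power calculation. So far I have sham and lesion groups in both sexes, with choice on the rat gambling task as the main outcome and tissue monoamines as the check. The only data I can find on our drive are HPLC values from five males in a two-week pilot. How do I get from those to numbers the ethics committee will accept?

You can't get the main numbers from those HPLC values, because the calculation needs the variability of your main outcome, gambling task choice. Use the pilot as evidence that the lesion works at two weeks, provided there are control values for comparison.

- Choose one primary measure, usually percentage of advantageous choices averaged over the last three to five stable sessions.
- Take its standard deviation from published studies using the same task version and strain, ideally in both sexes. Multiply a reported SEM by the square root of the group size to get the SD, and favor the larger estimates.
- Decide the smallest difference worth detecting, and justify it biologically.
- In the free program G*Power, choose an a priori, two-tailed t test for independent means, with alpha 0.05 and power 0.80. Enter your difference divided by the SD as the effect size. This closely approximates the lesion main effect in a lesion by sex ANOVA.
- Divide by the proportion you expect to retain after surgical losses, training failures and misplaced infusions, using our records if possible.
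- If testing ends months after local 5,7-DHT, add a verification cohort, powered separately from the pilot's depletion and SD. Serotonin can recover fully in orbitofrontal cortex by about three months, and partly in medial prefrontal cortex, so normal final values don't justify excluding rats.

Effect sizes of 1.0, 0.8 and 0.6 need 17, 26 and 45 rats per treatment, split across the sexes. Here is wording you can adapt, replacing my placeholder assumptions:

"The primary outcome is percentage advantageous choice, analyzed by two-way ANOVA with lesion and sex as factors. Assuming an SD of 15 percentage points [references], detecting a 12 point lesion effect with 80% power at a two-sided alpha of 0.05 requires 26 rats per treatment, or 13 per sex. Allowing for 15% attrition, we request 16 in each of four groups, totaling 64. Because serotonin can recover, monoamines will be measured in an additional [number] sham and lesioned rats of both sexes, collected when the decisive testing begins."

Call sex differences in the lesion effect exploratory, since an interaction of the same size needs roughly four times as many rats. If we train before surgery, including baseline choice as a covariate could reduce the numbers considerably, because individual preferences are quite stable. It would also leave less time for serotonin to recover.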